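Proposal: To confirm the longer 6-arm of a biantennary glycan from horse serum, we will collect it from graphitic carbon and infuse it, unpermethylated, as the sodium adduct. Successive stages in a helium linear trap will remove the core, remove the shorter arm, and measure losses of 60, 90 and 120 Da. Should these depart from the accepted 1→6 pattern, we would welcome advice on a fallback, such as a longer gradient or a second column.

Review: Both fallbacks treat disagreement with a benchmark as evidence of impurity. Yet a benchmark carries the conditions under which it was obtained, including how the measured species was formed. If your procedure forms it differently, a discrepancy may be recreated at every measurement, however clean the sample.

The accepted pattern, about 5:3.5:1, describes residues that were never branched or that lost the core last. Your expected structure would lose its 3-arm last, which roughly doubles the 90 Da loss relative to the 60 Da loss. Why it does so is not understood. You would see an apparent 1→3 contaminant that no column could remove, and might abandon a correct structure.

Please state about 4 : 6±1 : 1±0.5 as the expected result for this route, and verify it locally, since it derives from a single biantennary standard. Make the first fallback a fresh selection of the intact glycan, followed by arm cleavage and then core cleavage. A longer 6-arm should revert to about 5:3.5:1. Further separation is warranted if the 90 Da loss lies above the range for the order used but short of fivefold dominance. Reassign the arm as 1→3 only if that loss is at least five times each of the other two.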